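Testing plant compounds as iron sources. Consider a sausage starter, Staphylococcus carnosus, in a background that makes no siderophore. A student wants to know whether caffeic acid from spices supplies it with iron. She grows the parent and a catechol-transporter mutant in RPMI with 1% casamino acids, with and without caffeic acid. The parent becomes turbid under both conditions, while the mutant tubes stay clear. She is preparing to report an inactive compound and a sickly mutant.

Both conclusions are premature. Casamino acids can contain catechol-like iron carriers, so her control may already feed the parent through the transporter the mutant lacks. The evidence comes from two staphylococcal species, so she should test her own strain and lot. Omitting caffeic acid, she should grow both strains with and without casamino acids, each with and without 20 µM FeCl₃. A supplement-dependent parent advantage that iron erases suggests a hidden carrier, and complementation confirms the transporter's role. She should then retest caffeic acid in plain RPMI, adding and validating purified amino acids if necessary.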